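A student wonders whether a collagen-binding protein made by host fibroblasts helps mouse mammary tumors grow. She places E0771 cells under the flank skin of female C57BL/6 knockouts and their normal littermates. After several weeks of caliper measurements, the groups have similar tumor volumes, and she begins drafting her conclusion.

1. What can she conclude?

She detected no size effect in the flank at that dose and time. Other sites remain untested.

2. Would using only the mammary fat pad be better?

No, either site can miss effects. One breast cancer line can show a stromal gene's influence only there, but strain differences only subcutaneously. Whether E0771 behaves similarly needs testing.

3. What should she do next?

She should randomize each genotype between both sites, match age, cell preparation and dose, and test the genotype-by-site interaction on log volume.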